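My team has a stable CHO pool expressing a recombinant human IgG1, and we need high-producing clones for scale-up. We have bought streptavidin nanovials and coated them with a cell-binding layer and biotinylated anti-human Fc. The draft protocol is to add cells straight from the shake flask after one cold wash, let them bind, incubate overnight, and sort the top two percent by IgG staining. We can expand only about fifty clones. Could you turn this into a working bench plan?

Put soluble anti-human IgG on the cells before loading, rinse it away before warming, and replace the overnight incubation with about 30 minutes. Washed, chilled producers can still release antibody into the common liquid, where it binds nanovials holding poor producers and cannot be rinsed off. Overnight capture then risks saturating the particles, leaving your top two percent little better than the middle of the pool.

1. Start with healthy cells, using a density gradient to clear dead cells and debris. Wash and cool them.
2. Bring 250,000 cells to 50 µL, then add 5 µL containing about 1.4 µg of anti-human IgG to reach 25 µg/mL. Buy the unconjugated form, as your biotinylated capture reagent could stick to the nanovials.
3. Keep the blocker in and pipette the cells through a pellet of 350,000 nanovials for 30 seconds on ice.
4. Dilute with 1 mL of cold medium lacking biotin, and rest the mixture on ice for one hour. Confirm that your cell-binding layer works in the cold.
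5. Retain the particles on a 20 µm strainer and wash with 1 mL of cold buffer twice. Any blocker carried forward will compete with capture.
6. Back-flush the inverted strainer with 2 mL into a buffer-precoated tube. Pellet at 300 × g and 4 °C for five minutes.
7. Switch to warm medium free of blocker, and rotate for 30 minutes at 37 °C and 10 rpm.
8. Chill, stain for IgG and viability, and sort the brightest nanovials containing single live cells.

The dose and timing come from plasma cells, so treat them as starting values for CHO. Spike in labeled parental cells and compare loading with and without blocker. Their nanovials should move toward the level of unused ones while the producers remain bright. If your pool secretes slowly, run a time course and choose the shortest capture that spreads the producers out.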